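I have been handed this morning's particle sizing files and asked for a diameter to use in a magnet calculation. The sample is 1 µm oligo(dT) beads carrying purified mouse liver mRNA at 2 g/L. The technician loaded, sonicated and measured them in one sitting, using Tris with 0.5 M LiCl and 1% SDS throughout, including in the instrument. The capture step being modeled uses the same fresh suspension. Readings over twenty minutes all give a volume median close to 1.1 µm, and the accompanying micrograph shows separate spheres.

Is there any reason for me to distrust this number? I would worry if the loaded beads had been transferred into deionized water. There they can gather into clusters of around 3–6 µm in a few minutes, even with hard stirring, and a calculation based on those would promise capture that is too easy. I would also hesitate over a sample left in the refrigerator overnight, since storage can produce clusters even in lysis buffer.

This sample, though, was freshly dispersed and stayed in the LiCl and SDS buffer. Loaded beads are expected to remain single in that liquid despite the salt, probably because the detergent stabilizes them. The steady readings and the micrograph agree, and the measurement conditions match the step I am modeling.

I will therefore take the result at face value and use 1.1 µm. For drift speed I will use the usual Stokes balance, v = F/(3πηd), with F the magnetic force on one bead, η the buffer viscosity and d the measured diameter. I will record the buffer beside the answer and send it on without requesting another run.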